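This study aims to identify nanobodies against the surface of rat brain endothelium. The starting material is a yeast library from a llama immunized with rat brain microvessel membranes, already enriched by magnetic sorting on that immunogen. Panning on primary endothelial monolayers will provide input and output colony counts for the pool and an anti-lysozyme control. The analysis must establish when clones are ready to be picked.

The primary measure will be cell recovery divided by matrix recovery, each defined as yeast recovered over yeast applied. Every round, including the first, will begin on decellularized matrix from the same endothelial cells, and only unbound yeast will proceed to monolayers. Matrix-bound yeast will be counted and discarded.

Matrix carried in the immunogen may make matrix binders the majority, which the control cannot reveal and late collagen depletion would probably not correct. Picking will require a ratio well above one and cell recovery clearly above control. Because supporting evidence is limited, clones will be verified on both substrates.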